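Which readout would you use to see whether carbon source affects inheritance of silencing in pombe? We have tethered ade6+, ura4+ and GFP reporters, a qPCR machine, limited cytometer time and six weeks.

I'd use GFP by flow. It gives the fraction of cells still silent in liquid culture, whereas ade6+ colour and FOA survival both depend on growth and metabolism, which you're changing.

- Establish silencing in 3% glucose, split into the test media, and add tetracycline to release the tether. Start with 3% glucose and 3% glycerol plus 0.1% glucose.
- Include no-drug cultures in each medium, starting in the pilot, because low glucose can weaken GFP silencing even with Clr4 tethered. If they get brighter, report that and leave inheritance unresolved, since dividing by their off fraction won't make the chromatin states equivalent.
- Sample at about 0, 3, 6 and 10 doublings, keeping cultures dilute. Compare by generations as well as hours, because slow growth alone can look like better memory.
- Run three biological replicates, with no-GFP and fully expressing controls in each medium, since size and autofluorescence will shift. Include epe1Δ if you have it, as wild type forgets quickly.
- Save cytometer time by fixing in 2% formaldehyde for 10 to 15 minutes, washing, and storing cold and dark for weekly runs. Check first that your GFP survives this.

Spend a week piloting, three on replicates, and two confirming the clearest difference by H3K9me2 ChIP-qPCR.

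If cytometer access falls through, plate the ade6+ strain from each carbon source onto identical low-adenine glucose plates with and without tetracycline, and count red and sectored colonies. RT-qPCR is a useful check, but it can't tell a few fully reactivated cells from many leaky ones.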